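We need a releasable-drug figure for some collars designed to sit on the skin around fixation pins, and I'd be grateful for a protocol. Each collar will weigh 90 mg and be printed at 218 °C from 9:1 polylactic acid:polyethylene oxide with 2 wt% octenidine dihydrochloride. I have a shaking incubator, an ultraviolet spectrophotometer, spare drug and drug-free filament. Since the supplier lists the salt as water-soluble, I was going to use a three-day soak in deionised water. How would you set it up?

Take your figure from 2 wt% Tween 20, a surfactant solution. This blend, printed at your temperature, releases nearly all its octenidine into Tween within three days and almost none into water. The supplier's description applies to the unheated salt.

1. Dissolve 20 g of Tween 20 in 980 g of water. Also prepare plain water and a medium representing use, such as simulated wound fluid.
2. Weigh matched collars and calculate each load as 2% of its mass. A 90 mg collar holds 1.8 mg.
3. Give each collar 20 mL of one liquid, with replicates for all three. Shake at 37 °C for 72 hours, treating drug-free collars identically.
4. Read absorbance at 280 nm against standards in the matching liquid, subtracting the drug-free blanks.
5. Calculate the released fraction as concentration × volume / load. If you sample along the way, use the remaining volume and add back the drug withdrawn.
6. Expect only Tween to release well, and use that value. Should water also release well in your hands, you can keep it. Should neither, extract the spent collars to learn whether the drug is still inside or has been lost.
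7. Before stating that solubility did not limit release, heat some drug to mimic printing and measure its solubility in each liquid at 37 °C. You need volume ≥ 3 × load / solubility, which here means a solubility of at least 0.27 mg/mL. If the volume falls short, more liquid is the first thing to try. If it suffices and release stays low, investigate the polymer.

Culture media take only about a tenth or less from these prints, and the link between Tween release and delivery to a wound has yet to be established. Report the Tween value as releasable drug, with the wound-fluid value beside it.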